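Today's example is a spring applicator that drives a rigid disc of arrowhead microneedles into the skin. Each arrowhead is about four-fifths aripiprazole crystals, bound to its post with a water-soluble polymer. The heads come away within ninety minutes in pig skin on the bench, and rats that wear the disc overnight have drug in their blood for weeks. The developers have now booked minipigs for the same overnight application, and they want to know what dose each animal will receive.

First find out how long the disc must stay on a living minipig. Try 24 hours, 48 hours and something longer, using the final device and dressing. Put every used disc under the microscope, assay what is left on it, and sample plasma before removal and over the following days and weeks. Adopt the shortest tolerated time at which the heads are gone, the residue has stopped falling, and exposure outlasts removal.

Why can't we just trim the rat figure a little? Because the spring only gets the heads in. They still have to take up water and let go, and heads packed with poorly soluble crystals can need days for that. Pull the disc early and the dose comes out with it, so your prediction could be twenty times too high.

Water is probably the difference. Bench skin sits in buffer and rat skin is thin, while a minipig's skin is thick and does not sweat under a dressing. The evidence is limited, so let your own animals tell you whether two days is enough.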